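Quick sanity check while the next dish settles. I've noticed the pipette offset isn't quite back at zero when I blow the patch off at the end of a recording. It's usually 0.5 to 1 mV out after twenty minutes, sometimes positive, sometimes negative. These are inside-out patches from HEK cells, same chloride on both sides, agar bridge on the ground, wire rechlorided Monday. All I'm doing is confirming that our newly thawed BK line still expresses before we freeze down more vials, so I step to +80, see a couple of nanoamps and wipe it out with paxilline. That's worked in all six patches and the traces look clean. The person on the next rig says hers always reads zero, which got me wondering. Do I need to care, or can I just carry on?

Carry on. A drift of 0.5 to 1 mV over twenty minutes, in either direction, is normal for healthy silver chloride electrodes. It amounts to about 1% of your driving force at +80 mV, and can't affect the conclusion that you have nanoamps of paxilline-sensitive current. Your neighbour's zero doesn't mean anything is wrong with your rig.

I'd only rechloride the wires and replace the bridge if the drift grew to several millivolts. Six out of six patches shows that the line is expressing well, so go ahead and freeze your vials.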